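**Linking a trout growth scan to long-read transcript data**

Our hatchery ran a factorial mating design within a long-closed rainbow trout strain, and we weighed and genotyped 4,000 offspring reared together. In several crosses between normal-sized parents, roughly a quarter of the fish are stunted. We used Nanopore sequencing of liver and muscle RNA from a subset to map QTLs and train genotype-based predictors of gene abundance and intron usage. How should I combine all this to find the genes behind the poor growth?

An allele can change a transcript in proportion to its copy number while affecting the animal only when both copies are present. Your dosage-trained predictors can therefore be paired with recessive GWAS statistics, as both can follow the same haplotype. That pairing matters most here, since stunting in a quarter of a family suggests recessive inheritance. The default additive input would discard around two thirds of the chi-square for a fully recessive allele at 20% frequency.

1. Scan body weight three times in a mixed model, using a genomic relationship matrix to handle the families. Code ref/ref, ref/alt and alt/alt as 0/1/2, 1/0/0 and 0/0/1. Both the minor allele and the tested homozygote need frequencies above roughly 0.5%.
2. Build one recessive file from whichever of the last two codings has the smaller P value per variant. Multiply 1/0/0 effects by −1 so that they describe the alternate allele.
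3. If its peaks are taller than the additive ones, use that file, with no P value filter, for both S-PrediXcan and colocalization. Stay with additive results at loci where they win.
4. Test abundance and intron usage with Z = Σ w·z·σ(variant)/σ(prediction), where w is your predictor weight, z the association z-score and σ a standard deviation. Bonferroni-correct genes and intron clusters separately. Don't substitute a linear regression of weight on predicted abundance, which is still additive.
5. Run coloc.abf at peaks below P = 5×10⁻⁸, with windows wide enough for the long haplotypes in your families. Keep significant genes whose PP.H4 exceeds 0.8 in either tissue.
6. Add the best colocalized variant as a covariate and make sure the peak goes away. Plot body weight and the transcript measure by genotype to check inheritance and direction.

This is an approximation with little testing behind it. Taking the better of two tests exaggerates significance, and dosage correlations don't exactly match recessive ones. Look at a QQ plot with the peak regions removed, and treat colocalization as mandatory. Closely linked genes may still be inseparable.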